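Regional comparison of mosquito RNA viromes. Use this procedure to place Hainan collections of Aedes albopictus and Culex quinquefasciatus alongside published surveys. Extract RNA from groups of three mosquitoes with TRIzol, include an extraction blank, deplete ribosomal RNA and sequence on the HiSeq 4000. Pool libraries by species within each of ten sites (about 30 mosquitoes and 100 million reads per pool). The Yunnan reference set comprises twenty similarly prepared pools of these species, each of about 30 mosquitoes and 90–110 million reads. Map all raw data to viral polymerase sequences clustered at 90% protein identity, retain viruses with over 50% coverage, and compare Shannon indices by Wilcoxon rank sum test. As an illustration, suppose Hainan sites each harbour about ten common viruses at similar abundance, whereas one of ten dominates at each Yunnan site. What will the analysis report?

Viral RNA passes through extraction, ribosomal depletion, pooling and mapping before becoming a proportion. Pooling can raise apparent evenness by merging mosquitoes with different dominant viruses, but both regions use about 30 mosquitoes per pool, with similar preparation and depth. It therefore gives neither region an advantage.

At mapping, reads from divergent viruses may be lost, and rare viruses may miss the 50% coverage threshold. Erasing the contrast would require losing most of Hainan's common viruses or Yunnan's dominant ones. That is unlikely with about 100 million reads and a shared reference covering both regions. Losing minor Yunnan viruses would only widen the gap.

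Reads can also hop between libraries on the HiSeq 4000, typically at around a percent or less. This may add spurious rare viruses, but the Shannon index gives them little weight.

The analysis should report significantly higher Shannon diversity in Hainan. Ten equally abundant viruses give ln 10, or about 2.3, whereas one virus at an illustrative 90%, with nine sharing the remainder, gives about 0.5. With twenty pools per region, the Wilcoxon test should readily detect that separation. The difference reflects greater evenness of viral RNA in Hainan, with similar richness in both regions.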